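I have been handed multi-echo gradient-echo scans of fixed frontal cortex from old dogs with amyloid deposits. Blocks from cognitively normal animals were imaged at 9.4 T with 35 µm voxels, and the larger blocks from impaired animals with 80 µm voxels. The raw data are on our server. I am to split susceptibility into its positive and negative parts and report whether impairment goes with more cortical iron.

Before comparing dogs, I need to know what voxel size does by itself. My instinct says that opposing sources cancel and both components shrink. But in fixed amyloid mouse cortex, DECOMPOSE-QSM on coarser data gives higher paramagnetic susceptibility (PCS) and lower diamagnetic magnitude (|DCS|), probably because small diamagnetic plaques are diluted and their fields poorly sampled. My impaired group could look iron-rich from its protocol alone.

I will denoise the complex data and crop the 35 µm k-space to 50, 65 and 80 µm at a fixed field of view. Each version needs fresh unwrapping, background removal, per-echo inversion and decomposition, with kernels fixed in physical units. Averaging finished maps would miss the reconstruction bias.

In matched regions without vessels or artifacts, I will plot PCS, |DCS|, net susceptibility and |DCS|/(|DCS|+PCS) against voxel size. The mouse evidence is thin and canine plaques may behave differently, so these curves must tell me the direction and size of any shift. Then I will compare groups at 80 µm only, and request ferritin staining because PCS is not specific to iron.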